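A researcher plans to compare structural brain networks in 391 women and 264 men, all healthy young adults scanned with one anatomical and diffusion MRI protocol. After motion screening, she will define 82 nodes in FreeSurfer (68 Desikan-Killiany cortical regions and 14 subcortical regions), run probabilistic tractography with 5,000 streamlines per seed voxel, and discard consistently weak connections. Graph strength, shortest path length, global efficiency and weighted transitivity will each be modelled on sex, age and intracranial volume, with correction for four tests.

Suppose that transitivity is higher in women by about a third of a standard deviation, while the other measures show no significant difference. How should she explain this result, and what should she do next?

With 391 women and 264 men, the standard error of a standardized difference is about 0.08, or roughly 0.10 allowing for the correlation between sex and intracranial volume. A difference of 0.33 is therefore three to four standard errors, beyond the corrected threshold of 2.5. The distributions still overlap by about 87%, and the other measures could conceal differences of 0.1 to 0.2.

Head size is one competing explanation. Male intracranial volume averages roughly 10% more, supplying more seed voxels, while paths only about 3% longer lose somewhat more streamlines. However, volume is already modelled, and the residual curvature over this range should be small. A general inflation of weights should also appear in strength and efficiency, which show no clear difference.

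The atlas could matter too, since 82 nodes allow only 3,321 connections and probabilistic tracking can fill most of them. That could saturate binary transitivity, but weak edges are discarded and the weighted measure retains variation. Both sexes receive the same anatomical parcellation, so creating the effect would require a sex-dependent boundary error beyond head size. Nothing here suggests one, although the magnitude may change at finer scales.

She should report modestly higher weighted transitivity in women at this parcellation, adjusted for age and intracranial volume. It means that connected regions form somewhat stronger triangles, consistent with greater local clustering, without establishing a cause or cognitive consequence. Next, she should locate the contributing regions using nodal clustering, and check robustness with a second atlas, other thresholds, weight-normalized networks and a volume-matched subset.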